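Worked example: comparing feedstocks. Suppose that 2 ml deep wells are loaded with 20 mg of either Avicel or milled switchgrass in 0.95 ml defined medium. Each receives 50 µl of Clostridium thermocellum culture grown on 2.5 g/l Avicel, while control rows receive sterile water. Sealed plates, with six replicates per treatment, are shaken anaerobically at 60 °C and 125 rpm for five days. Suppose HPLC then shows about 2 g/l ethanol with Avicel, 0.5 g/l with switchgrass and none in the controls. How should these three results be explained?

The water controls lack both cells and spent starter medium, so it is worth checking whether the inoculum brought the ethanol with it. A starter grown on 2.5 g/l Avicel could contain at most about 1.4 g/l ethanol, and the twentyfold dilution reduces that to 0.07 g/l. Any leftover cellulose falls within the same budget. A realistic figure is roughly 0.03 g/l, far too little to explain even the switchgrass result.

Next, compare the available substrate. Both treatments contain 20 g/l solids, but Avicel is essentially all cellulose, whereas switchgrass supplies roughly 7 g/l, shielded by lignin and hemicellulose. Wild-type C. thermocellum also cannot ferment the pentoses it releases. Because it makes acetate and other products too, a rough ethanol yield is 0.2 g per gram of cellulose consumed. On that basis, 0.5 g/l needs about 2.5 g/l cellulose, around a third of that in the grass, which is reasonable for unpretreated material.

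The same arithmetic suggests that the Avicel wells fermented about 10 g/l, or half their supply. Five days is ample for growth, so they may have stalled as some tens of millimolar acid accumulated, depending on the buffer. That would narrow the gap between feedstocks without changing their order. Final pH and residual solids would show whether it happened.

The results are best explained by real fermentation of both feedstocks. Avicel gives about four times as much ethanol because it supplies nearly three times as much cellulose in a more accessible form. Switchgrass supports a smaller but real fermentation, with only a minor contribution from carryover. The controls contain no ethanol because they received no organism, and they show that the medium, feedstocks and any resident microbes produced none detectable on their own.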